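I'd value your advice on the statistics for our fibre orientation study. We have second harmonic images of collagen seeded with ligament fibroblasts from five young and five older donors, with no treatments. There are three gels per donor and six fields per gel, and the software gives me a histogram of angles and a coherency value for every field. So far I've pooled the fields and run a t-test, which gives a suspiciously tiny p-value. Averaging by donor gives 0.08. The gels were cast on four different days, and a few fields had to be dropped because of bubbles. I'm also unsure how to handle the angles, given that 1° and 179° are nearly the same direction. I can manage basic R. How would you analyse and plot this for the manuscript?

The donor analysis is the valid one, so 0.08 is the result to trust. You have five independent samples per group, and pooling treats them as nearly ninety.

For the manuscript, I'd fit coherency with lmerTest:

`lmer(coherency ~ age + day + (1|donor/gel), data = d)`

Make day a factor and use Kenward-Roger degrees of freedom. This accommodates the missing fields, and should give a similar answer unless casting day matters a lot. A Welch test on donor means, averaging within gels first, is a sound simpler alternative. Choose before comparing p-values.

- Tabulate age against casting day first. If the groups were cast on separate days, no model can separate those effects.
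- Double the angles and convert to radians, so that 1° and 179° become neighbours. With histogram counts w, alignment is `Mod(sum(w * exp(2i * angle * pi/180))) / sum(w)`, running from 0 to 1. Analyse this per field with the same model.
- Compare mean directions only if the gels share a reference axis. Otherwise, centre each histogram on its own mean direction before averaging.
- Plot gel means as faint points and donor means as large ones, with group means and 95% confidence intervals.

Report the age difference with its confidence interval, plus bubble exclusions per group. With ten donors, 0.08 leaves an age effect unresolved, and more donors would help far more than more fields.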